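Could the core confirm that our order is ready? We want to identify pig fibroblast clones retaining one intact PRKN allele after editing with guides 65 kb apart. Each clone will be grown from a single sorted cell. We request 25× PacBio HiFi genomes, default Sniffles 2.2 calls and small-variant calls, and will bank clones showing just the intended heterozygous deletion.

Mixed cultures would be most people's concern, but single-cell cloning largely deals with that. Our concern is that you'll choose clones by what is absent from a screened list. Strict entry requirements also shut out true cases that behave imperfectly. Insisting that two proteins pull each other down, for example, rejects real partners, possibly because they separate during capture.

Sniffles insists that deletions over 50 kb have central depth below about 0.66 of their flanks. Uneven coverage can push a heterozygote's 0.5 over that limit, so you might bank a clone with both alleles damaged.

In human Nanopore data, defaults can call one deletion while missing a larger one on the other allele. For pig HiFi data this is a suspicion, so please add the check, and consider single-call clones undetermined meanwhile. We'd plot depth across PRKN and a few megabases either side, rerun with `--long-del-coverage 1.5`, and verify additions against depth and junction reads. We'd assess large gains from depth, since tuning and realignment may not recover them. Bank clones whose remaining exons show normal dosage and no credible second variant.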